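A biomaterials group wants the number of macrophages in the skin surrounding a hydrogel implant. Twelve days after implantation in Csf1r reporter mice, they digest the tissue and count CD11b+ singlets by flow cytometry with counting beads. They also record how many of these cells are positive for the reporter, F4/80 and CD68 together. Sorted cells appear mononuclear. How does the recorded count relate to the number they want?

Let M count conventional monocytes/macrophages and G count Ly6G+ cells. If fractions a and b pass every criterion, then, ignoring other cells:

Recorded count = aM + bG.

Adding criteria helps only by shrinking b. Yet in inflamed skin, Ly6G+ cells of probably non-monocyte origin can meet all four, and G can overtake M late. You must therefore measure G by staining Ly6G (1A8) alongside Ly6C, ideally checking origin with a CX3CR1 reporter. For N CD11b+ cells, M ≤ N − G. The overlap is unestablished around implants, and a negligible G removes the concern.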